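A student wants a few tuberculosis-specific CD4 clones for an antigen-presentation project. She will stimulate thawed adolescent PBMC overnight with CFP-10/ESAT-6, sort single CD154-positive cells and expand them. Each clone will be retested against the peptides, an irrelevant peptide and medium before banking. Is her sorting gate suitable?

**When is CD154 alone risky?** It is risky for labelling people as sensitised. In overnight intracellular assays on thawed PBMC, over half of South African adolescents display it before their interferon-gamma release test converts. Labs disagree on this, so that use needs checking against local test-negative and test-positive donors.

**Is she relying on it that way?** No. Her gate merely supplies candidates, and retesting establishes each clone's specificity.

**What should she do?** She should sort on CD154 as planned and bank the clones that respond specifically.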